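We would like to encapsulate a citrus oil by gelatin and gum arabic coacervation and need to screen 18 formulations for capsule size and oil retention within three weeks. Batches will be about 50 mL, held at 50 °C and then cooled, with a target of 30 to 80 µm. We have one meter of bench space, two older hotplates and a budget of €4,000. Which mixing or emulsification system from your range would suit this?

I don't sell equipment or have a product range, but I would choose a digital overhead stirrer with a small impeller, and buy two. Droplets of 30 to 80 µm are generally within reach of stirring, whereas a rotor-stator homogenizer easily takes them too small. Overhead drives also hold their speed as the mixture cools and thickens.

IKA, Heidolph and Velp all make suitable models. Confirm prices and delivery first, but budget roughly as follows:

- Allow €2,000 to €2,600 for two stirrers reaching 2,000 rpm, with stands and 25 to 30 mm impellers.
- Allow €300 for identical 100 mL beakers, thermometers and water baths. Your hotplates then only need to supply heat.
- Allow €500 for a pH meter rated for 50 °C, if you lack one, since pH largely determines coacervate yield.

Both stations should fit in your meter of bench. Four batches a day covers the screen in five working days, leaving a week for setup and another for analysis and repeats.

Start with 0.5 g each of type A gelatin and gum arabic and 1 to 2 g of oil per batch. Emulsify at about 1,000 rpm for 10 minutes and check under a microscope, adjusting the speed until the droplets are slightly below target. Reduce to 300 to 400 rpm, lower the pH to about 4.0, and cool over an hour or more to below 10 °C before any crosslinking.

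Keep the beakers covered, because citrus oil evaporation can masquerade as poor encapsulation. Measure both surface and total oil, and keep the cooling schedule identical throughout.

If the droplets stay too large, borrow a rotor-stator and use it briefly at its lowest speed. If throughput matters more, one overhead stirrer plus a multiposition magnetic stirrer under a shared cooling bath is a good alternative, although stir bars can damage soft shells.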